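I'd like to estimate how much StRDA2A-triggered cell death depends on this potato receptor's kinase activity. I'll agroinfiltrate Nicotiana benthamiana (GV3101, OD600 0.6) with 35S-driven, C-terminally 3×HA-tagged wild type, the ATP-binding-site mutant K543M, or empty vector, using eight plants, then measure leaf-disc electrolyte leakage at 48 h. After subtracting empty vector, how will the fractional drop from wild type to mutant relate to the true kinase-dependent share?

Let's write down what we're calculating: wild type minus mutant, divided by wild type minus empty vector. That tracks the kinase-dependent share if the mutant is inactive, is present in comparable amounts, and leakage follows death. Replacing the ATP-site lysine normally leaves very little catalysis, so we can concentrate on the other two conditions.

Could K543M destabilise the receptor, so that we mistake missing protein for missing activity? Methionine is close to lysine in size, and this substitution usually preserves the kinase fold. With 35S expression, we would probably need a severalfold shortfall to erase an otherwise intact death response. That is possible but unlikely, and inactive receptors often accumulate at least as well because their cells survive.

Could leakage saturate? Expression builds from roughly 24 hours, so at 48 hours we have had only about a day of signalling. Suppose, roughly, that background is 15% of total electrolytes and the ceiling is 90%. A wild type at 60% and a mutant at 20% give an 89% drop, with room to spare. We would seriously underestimate the share only if wild type had reached the ceiling early while the mutant was catching up. A mutant near background gives nearly the same answer either way.

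So we should expect the fractional drop to approximate the true kinase-dependent share at 48 hours under these expression conditions. We can infiltrate all three constructs on each leaf, normalise to total conductivity after boiling, and confirm comparable accumulation with an anti-HA blot at about 30 hours, before tissue collapses.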